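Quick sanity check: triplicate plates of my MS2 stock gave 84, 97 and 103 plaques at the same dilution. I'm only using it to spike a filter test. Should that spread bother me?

No, that spread is just what you should expect. Your mean is about 95 plaques with a standard deviation of 9.7, and random sampling alone predicts a standard deviation equal to the square root of the mean, which is also 9.7. Keep all three plates and go ahead.

For the titre, divide 94.7 by the volume plated in mL and multiply by the dilution factor. With 284 plaques counted in total, the 95 percent counting interval is about 12 percent either way, or 0.05 log, which is negligible for a filter test. Plates from one dilution series won't reveal an error in the dilutions themselves, but measuring the feed on the day takes care of that.

For the run itself, I would do the following:

1. Spike high enough to demonstrate the removal you need. A feed of 10^6 to 10^7 PFU/mL suits a 4 log target, since it leaves countable plaques in the filtrate. Keep the stock to about 1 percent of the feed volume or less to limit fouling.
2. Make sure the water is free of chlorine, and collect a filtrate blank before spiking.
3. Sample the mixed feed at the start and end, and use those titres to calculate log removal, so that die-off and losses in the tank aren't credited to the filter.
4. Pass at least three hold-up volumes of spiked feed before collecting filtrate, because leftover clean water makes removal look better than it is.
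5. Plate the filtrate neat and at a few tenfold dilutions on the same day as the feed, handling the filtrate first to avoid carryover. If you get no plaques, report removal as greater than the value set by your detection limit.

Keep the remaining samples at 4 °C until you have read the plates, so that a missed dilution only costs you a replating.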